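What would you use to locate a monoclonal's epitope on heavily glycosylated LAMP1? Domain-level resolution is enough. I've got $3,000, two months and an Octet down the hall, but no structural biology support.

I'd express the two luminal domains separately in HEK293 cells and test binding on the Octet. LAMP1 divides naturally at its O-glycosylated hinge, and mammalian expression preserves disulfides and glycosylation.

- Order five secreted, His-tagged constructs: the full luminal region, each domain alone, and each domain with the hinge. Use UniProt boundaries and keep disulfide pairs together.
- Transfect 10 to 30 mL each, harvest around day five, purify on nickel and check by anti-His blot. Expect broad bands.
- Load the antibody at 5 to 10 µg/mL on suitable anti-Fc sensors. Test fragments at 100 and 500 nM, with five minutes each for association and dissociation and an irrelevant antibody as reference.

Binding to both hinge-containing fragments but neither isolated domain points to the hinge. Generally trust positives over negatives, since a fragment may misfold or hide its epitope.

Allow roughly $2,000 and six weeks, including synthesis. While waiting, blot the full ectodomain with and without reduction and PNGase F to check for disulfide or N-glycan dependence. If binding needs glycans, treat a positive domain as a lead, since the antibody may use different glycans on intact LAMP1. Confirm by mutating that domain's glycosylation sites in the full ectodomain, with a folding control.

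If fragments express poorly or only the full ectodomain binds, use human/mouse domain swaps, provided your antibody ignores mouse LAMP1. Delete the lysosomal sorting tail and read surface binding by flow in CHO cells, avoiding endogenous human LAMP1. Skip peptide arrays, which miss conformational epitopes, and outsourced HDX, which would probably exceed your budget.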